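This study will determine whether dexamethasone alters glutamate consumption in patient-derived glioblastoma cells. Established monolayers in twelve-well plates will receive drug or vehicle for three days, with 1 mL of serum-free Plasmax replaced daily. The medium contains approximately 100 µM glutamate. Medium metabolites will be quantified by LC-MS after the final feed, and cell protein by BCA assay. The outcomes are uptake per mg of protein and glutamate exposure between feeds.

The primary comparison will use initial rates. These cultures can exhaust glutamate within about 3 hours, so at 24 hours both arms could show the same consumption, set by the supply, whatever the drug does. Because evidence from different laboratories is mixed, a pilot plate will verify the timing.

Parallel culture wells and cell-free controls will be sampled for glutamate and glutamine at 0, 0.5, 1, 2, 3, 6 and 24 hours. After blank correction, regression will be restricted to the early linear segment. Uptake in nmol per hour per mg will equal the decline in µM per hour, multiplied by 1 mL and divided by protein in mg.

A fit will be accepted if several points clearly exceed the detection limit and omitting the last leaves the slope essentially unchanged. Failures will be repeated with earlier sampling. Rates from depleted endpoints will be reported only as lower bounds.

Depletion time will be the initial concentration divided by the hourly decline. Pending measurement, exposure will be described as a brief pulse followed by approximately 21 hours near zero.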